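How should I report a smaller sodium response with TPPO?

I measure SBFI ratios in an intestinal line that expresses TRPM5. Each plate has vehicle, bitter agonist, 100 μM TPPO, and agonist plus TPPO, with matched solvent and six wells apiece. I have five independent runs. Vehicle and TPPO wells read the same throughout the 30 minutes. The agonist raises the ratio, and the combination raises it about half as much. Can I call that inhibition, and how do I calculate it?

Yes, the ordinary blocker calculation applies to your data.

That calculation becomes unreliable when a blocker moves the signal by itself. In HGT-1 gastric cells, 500 μM TPPO lifts the SBFI ratio about as far as 3 mM caffeine does, and the pair gives around double the response, even though most of caffeine's effect depends on TRPM5. Nicotine lowers resting sodium there, and 9-phenanthrol overlaps the dye's spectrum, so knockdown has to be the main test in those circumstances.

Your TPPO wells match vehicle for the whole recording. At your dose and in your cells, there is no baseline shift to hide or imitate inhibition, so go ahead as follows.

1. Subtract background at each excitation wavelength and calculate the 340/380 ratio, R, for every well at 30 minutes.
2. Average the six wells for each condition within a run. Your sample size is five, because wells from one run are technical replicates.
3. Calculate the uninhibited response as A = R(agonist) − R(vehicle).
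4. Calculate the response with blocker as B = R(combination) − R(TPPO).
5. Take 1 − B/A as the fractional inhibition for that run. From your description, it should be near 0.5.
6. Report the mean with its confidence interval, and compare A with B using a test paired by run.
7. Plot all four conditions, so that readers can see the steady baseline for themselves.

You can then write that 100 μM TPPO inhibited the agonist response by about half without altering the resting signal, consistent with a contribution from TRPM5. As with any inhibitor used at one concentration, that fraction need not equal the channel's full share of the response, since the block may be incomplete. Nothing you describe calls for redesigning the experiment.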